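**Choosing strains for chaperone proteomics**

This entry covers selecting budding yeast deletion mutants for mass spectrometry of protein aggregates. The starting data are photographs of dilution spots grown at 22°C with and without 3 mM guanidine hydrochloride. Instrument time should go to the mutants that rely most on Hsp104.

Most people would shortlist the weakest spots. However, this dose, benign at 30°C, can stop wild type itself at 22°C.

1. Retest 0, 0.5, 1, 2 and 3 mM at 22°C, because the sparse evidence supplies no safe dose. Use your assay dilutions, since streaks understate inhibition.
2. Where wild type forms isolated colonies, compare each mutant's treated/untreated growth ratio with wild type's, to account for general toxicity.
3. Shortlist a mutant only if deleting HSP104 in it reproduces the defect without drug, because guanidine has other effects.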